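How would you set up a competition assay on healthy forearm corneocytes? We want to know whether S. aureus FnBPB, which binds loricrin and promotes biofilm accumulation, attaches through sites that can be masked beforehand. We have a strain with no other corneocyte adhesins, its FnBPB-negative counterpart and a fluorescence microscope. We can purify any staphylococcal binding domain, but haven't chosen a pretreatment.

The biofilm role affects your choice, because proteins that build cell clusters often bind themselves. Used as a mask, such a protein can leave the surface as adhesive as before.

FnBPB's own domain would be the natural pick, yet it can give undiminished counts and bacterial clumps, even without added zinc. It may be linking the corneocyte to bacterial FnBPB, though that isn't established. You would think that the sites couldn't be masked.

Choose ClfB N2N3, which comes from another loricrin-binding adhesin. Divide each of at least three donors' samples among buffer and the ClfB, FnBPB and nonbinding ClfA domains. Apply 6 µM for 40 minutes at room temperature, wash, and add bacteria for an hour at 37 °C, using the negative strain for background. On at least ten cells per condition, blindly score totals and the proportion in clumps. A reduction with ClfB but not ClfA indicates shared sites, without singling out loricrin.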